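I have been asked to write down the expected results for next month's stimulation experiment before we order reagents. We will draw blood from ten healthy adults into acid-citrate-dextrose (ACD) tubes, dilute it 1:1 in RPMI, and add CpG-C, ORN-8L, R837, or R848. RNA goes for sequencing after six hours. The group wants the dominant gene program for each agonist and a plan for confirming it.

Going by receptors and mononuclear cell (PBMC) data, I would write "interferon" beside CpG-C. That could get the dominant program wrong. I need expectations that match the ligand's chemistry and our matrix, anticoagulant, and timing.

So I sort the agonists first. CpG-C (TLR9) and ORN-8L (TLR8) are oligonucleotides. For both, in six-hour ACD blood, I predict mainly IL-1/NF-κB inflammation, with interferon-stimulated genes weak or absent. I won't even promise interferon as a secondary program. R837 and R848 are small molecules, and I do predict interferon for them, along with inflammation for R848. Anyone who needs TLR9-driven interferon should use PBMCs or demonstrate it in our blood assay first.

The evidence is thin and results differ between labs, so I will pilot this by titrating both oligonucleotides in blood and PBMCs from the same donors. R848 will tell me whether the blood can make interferon, and recombinant IFN-α whether it can respond to it.

I will score two sets separately against each donor's unstimulated well. The inflammatory set is IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. The interferon set is IFIT1, ISG15, MX1, and RSAD2. Each score is the percentage of the set induced at least twofold.

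If an oligonucleotide gives interferon only in PBMCs while both blood controls work, I will suspect the matrix before replacing the vial. I can also look for B-cell activation by flow cytometry, since TLR9 stimulation can still produce that in blood. Before crediting any inflammation to an oligonucleotide, I must exclude endotoxin, and even then I won't have shown that the intended receptor caused it.

Plasma might change how oligonucleotides fold or interact, but that is unproven, and citrate or cell composition could matter too. A different anticoagulant, dose, oligonucleotide, delivery reagent, or incubation time will get its own pilot.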